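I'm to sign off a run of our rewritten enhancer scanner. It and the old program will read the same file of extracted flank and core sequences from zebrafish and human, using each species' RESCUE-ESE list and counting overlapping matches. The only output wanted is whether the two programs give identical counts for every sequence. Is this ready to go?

Off-by-one genome coordinates are the usual fear, but both programs receive sequences already extracted.

I do notice that each organism brings its own predicted motifs, an arrangement that can dress up prediction errors as biology. The zebrafish hexamers are mostly C-rich and A-poor, and favour amino acids avoided near boundaries that otherwise resemble mammalian ones. They will probably understate enrichment here too. For a biological comparison, I'd first test their composition and their agreement with motif-free trends.

But that only does harm when someone reads the counts as enhancer abundance. I'm asking whether two programs find the same strings, and a misleading hexamer has just as definite a count as a real enhancer. The plan is ready. I'll keep both lists, run both programs, compare counts sequence by sequence, and treat any discrepancy as a software problem.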